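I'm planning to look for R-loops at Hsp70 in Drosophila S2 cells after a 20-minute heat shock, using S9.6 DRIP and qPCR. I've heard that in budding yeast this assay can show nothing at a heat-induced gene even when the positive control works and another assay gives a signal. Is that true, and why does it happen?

Yes. At yeast HSP104 after 15 minutes at 37 °C, DRIP shows no induction, while crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) shows enrichment. Most likely hybrids are present, perhaps too fragile, small or rare for DRIP, although the enzyme could just be crosslinking to busy chromatin.

Flies may behave differently, so run both assays on heated and unheated cells. Give DRIP a positive locus and RNase H digestion, and give R-ChIP empty-vector and hybrid-binding-deficient controls. Stay with DRIP if it shows an RNase H-sensitive rise. Switch if only R-ChIP rises beyond its controls.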